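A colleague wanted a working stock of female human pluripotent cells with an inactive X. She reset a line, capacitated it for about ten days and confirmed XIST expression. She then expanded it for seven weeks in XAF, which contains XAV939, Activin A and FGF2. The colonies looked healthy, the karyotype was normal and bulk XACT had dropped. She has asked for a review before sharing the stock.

Approving this stock would label it as having an intact inactive X when it may have lost XIST altogether. Seven weeks in XAF is long enough for that to happen, despite the continued Wnt inhibition. Bulk XACT can decline during such erosion, and a karyotype cannot detect it. She should stain the stock and, if it has eroded, start over with freshly capacitated cells.

The change that matters most is to expand in E8, where XIST tends to persist over the same period. Why the media behave differently is unknown, so XAV939 should not be singled out.

On the last day of capacitation, she should freeze a bank, extract RNA and fix coverslips. The cells then go onto Geltrex in E8, under 5% oxygen, with daily feeding. She can passage them using 0.5 mM EDTA or TrypLE, followed by 24 hours of 10 µM ROCK inhibitor, although the influence of this handling on erosion is untested.

Every few passages, she should measure XIST by qPCR relative to the starting RNA. Because naïve cells also make XIST, she needs H3K27me3 immunostaining with XIST and XACT RNA-FISH at the outset, at about three weeks and at collection. A nucleus with coinciding XIST and H3K27me3 has an inactive X. One that lacks both and expresses XACT from both chromosomes is eroded. Two XACT signals alone should not count against it, as recently inactivated chromosomes sometimes keep XACT on. She should collect early and fall back on the bank if erosion continues to increase.

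The evidence favoring E8 is narrow, so following one batch divided between the media would be worthwhile. Recipients should know that E8 neither reverses erosion nor prevents it indefinitely, and that most imprints are gone. Anyone studying dosage must also verify allelic silencing of their genes, and allow for skewed inactivation.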